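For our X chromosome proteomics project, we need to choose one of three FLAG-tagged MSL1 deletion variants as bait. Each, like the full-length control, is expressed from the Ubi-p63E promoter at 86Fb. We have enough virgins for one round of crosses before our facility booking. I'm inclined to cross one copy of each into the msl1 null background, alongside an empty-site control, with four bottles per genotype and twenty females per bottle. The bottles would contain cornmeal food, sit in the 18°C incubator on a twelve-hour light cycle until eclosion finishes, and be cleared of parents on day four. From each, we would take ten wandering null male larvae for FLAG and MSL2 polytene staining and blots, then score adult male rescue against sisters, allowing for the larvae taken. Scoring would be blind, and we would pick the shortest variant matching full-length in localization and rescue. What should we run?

With only one round of crosses, we most need enough null males for both dissection and rescue. Twenty females laying for four days should give several hundred offspring per bottle, even at 18°C. If we assume 400 from heterozygous msl1 parents, about fifty will be null males, or twenty-five carrying the transgene if it also segregates. Taking ten per bottle leaves roughly 60 to 160 per genotype under full rescue, against 100 to 200 matching sisters. That puts sampling error around 10 to 15 percent, enough to separate good rescue from poor, though not to rank near equals. We already allow for the removed larvae, so they should not masquerade as lethality.

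The cool incubator stretches development to around nineteen days, and weakly rescued males may lag by several more. Scoring until eclosion finishes catches them by about day thirty, while a second generation could hardly emerge before day thirty-eight. We would worry about reduced expression in the cold with GAL4, but Ubi-p63E drives these constructs directly. One copy might still give too much or too little protein, but the full-length control at the same site and the blots should show us that.

Could a poor bait look good? Maternal MSL1 does not carry null males to adulthood, and the empty-site control would reveal escapers or misclassified flies. Those control males may yield few healthy wandering larvae and poor spreads, but that is their expected phenotype and does not weaken the comparison with full-length. A variant that reaches only the strongest X sites should show a reduced FLAG and MSL2 pattern, while one that coats the X without functioning should fail rescue.

None of these risks looks large enough to justify a change. We should set up the crosses as planned, score blind, and take the shortest variant that matches full-length in both localization and rescue.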